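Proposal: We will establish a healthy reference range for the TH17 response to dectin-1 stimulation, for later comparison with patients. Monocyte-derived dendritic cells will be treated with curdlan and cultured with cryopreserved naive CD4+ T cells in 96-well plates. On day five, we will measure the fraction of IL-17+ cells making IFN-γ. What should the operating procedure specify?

Review: Nothing yet fixes the delay between activating the signalling cells and supplying their targets. When signals mature slowly and targets respond promptly, that delay can determine the result.

These dendritic cells need many hours to activate TGF-β, and T cells that start without it probably escape its restraint on IFN-γ. A same-day procedure would thus define heavy co-production as normal, and a patient sample primed for longer could look deficient.

Specify the priming time, because it can turn co-producers from a large majority into a minority. During validation, compare 3 h with 48 h in each donor, beside unstimulated controls, and test whether active TGF-β1 at 20 ng/ml reverses the short-primed phenotype. Priming for 48 h is a workable standard, though not a proven optimum. Quote the range only with its priming time, and hold patient samples to the same interval.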